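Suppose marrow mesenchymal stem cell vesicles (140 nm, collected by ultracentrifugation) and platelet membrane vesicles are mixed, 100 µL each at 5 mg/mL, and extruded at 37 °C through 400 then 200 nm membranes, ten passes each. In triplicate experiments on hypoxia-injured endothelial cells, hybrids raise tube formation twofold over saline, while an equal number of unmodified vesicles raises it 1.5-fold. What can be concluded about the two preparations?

If this comparison later proved misleading despite a sound saline control, I would look first at extrusion, which only the hybrids underwent. Vesicles can rupture and reseal, losing some microRNA, and particle counts wouldn't reveal it. However, 140 nm vesicles are smaller than both pore sizes, so many should pass with limited disruption, although fusion itself may be leaky. More importantly, losing helpful cargo would tend to weaken the hybrids. To explain their advantage, extrusion would have to remove inhibitory cargo preferentially, which I have no reason to expect. Even then, the measured activity would belong to the preparation as made.

Next I wonder about matching by number. Extrusion changes particle sizes, and counting methods can miss small vesicles. The responses differ by a factor of about 1.33, and the gains over saline by a factor of two, so ordinary counting scatter is an unlikely explanation. It would take a substantial, consistent undercount of the hybrids, and nothing given points to that.

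The likeliest wrong turn would be in assigning a mechanism. Platelet membranes bring adhesion proteins, lipids and possibly residual growth factors, which could improve uptake or stimulate endothelial cells directly. That could account for the whole increment, but it would still be a real advantage of the preparation. I would need platelet vesicles alone, extruded stem cell vesicles and an unextruded mixture to say why it occurs.

I conclude that both preparations promote tube formation in these injured cells, and that the hybrid preparation is more active at an equal particle dose, giving about a third more tube formation than unmodified vesicles. That comparison stands, although it does not by itself show that fusion, targeting or microRNA delivery is responsible.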